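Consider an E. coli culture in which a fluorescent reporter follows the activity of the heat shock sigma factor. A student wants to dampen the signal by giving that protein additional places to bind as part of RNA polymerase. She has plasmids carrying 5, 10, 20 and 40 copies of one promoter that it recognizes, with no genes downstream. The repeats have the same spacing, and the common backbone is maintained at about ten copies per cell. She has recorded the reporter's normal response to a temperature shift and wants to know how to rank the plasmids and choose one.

The plasmids should be ranked by their number of binding sites, and the promoters should be left intact.

Counting can mislead when a repressor's sites sit in different surroundings. TetR is captured more effectively by bare, spaced operators than by the same number within promoters, including promoters that drive no gene. Stripping away the promoter is therefore expected to strengthen a TetR decoy. Here, however, the target is a sigma factor, whose binding site is the promoter itself. Removing the promoter elements would remove the very thing that captures it. Since all four plasmids also use the same repeat, they form a straightforward dose series.

The procedure is as follows.

1. Multiply repeats by sites per repeat and by plasmid copy number. The four constructs supply about 50, 100, 200 and 400 sites per cell, and sequestration is expected to increase in that order.
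2. Introduce each into the same reporter strain, preferably a recA-deficient one. Use the empty backbone as the zero-site control, because carrying a plasmid can itself affect expression and growth.
3. Apply the same temperature shift to replicate cultures at the same density. Measure fluorescence and optical density before the shift and at fixed times afterward.
4. Subtract background, divide fluorescence by density, and plot basal output, induced output and their ratio against sites per cell. The effect need not be proportional to the count, so read its size from the plot.
5. Select the shortest array that dampens the signal sufficiently while allowing acceptable growth.
6. Passage the selected strain and verify the insert length by restriction digest, since long promoter arrays can lose repeats. Examine single-cell fluorescence to see whether the mean represents the population.

No adjustment for promoter context enters this analysis. The student can use promoter copies per cell directly as her measure of dose.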